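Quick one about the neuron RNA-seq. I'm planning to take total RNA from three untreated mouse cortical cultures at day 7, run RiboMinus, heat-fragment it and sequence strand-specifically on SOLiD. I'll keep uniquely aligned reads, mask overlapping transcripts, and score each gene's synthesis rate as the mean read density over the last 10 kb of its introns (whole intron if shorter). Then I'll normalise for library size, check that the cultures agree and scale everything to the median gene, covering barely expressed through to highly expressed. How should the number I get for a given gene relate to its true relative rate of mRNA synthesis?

At steady state, intronic read density equals the synthesis rate multiplied by how long that sequence survives. Proportionality therefore requires similar lifetimes and recovery across genes.

Lifetime includes the time polymerase needs to finish the intron, plus splicing and decay. At roughly 3 to 4 kb per minute, the first term averages about 1.5 minutes over a 10 kb window and ten seconds over a 1 kb intron. With a few minutes of processing added to each, the length bias is roughly 1.5-fold or less. Differences in splicing speed could add severalfold scatter, still modest against synthesis rates spanning orders of magnitude, although retained introns will produce larger overestimates.

Handling could also skew recovery. Total RNA extraction retains nascent transcripts, and RiboMinus probes and beads should remove little intronic RNA incidentally. Heat fragmentation, adapter ligation and amplification have sequence preferences, but these largely average out over kilobases. Unique alignment discards repeats, so density should be calculated per mappable base.

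Finally, extraction carries along stable intronic snoRNAs and traces of genomic DNA. Masking removes the annotated snoRNAs, while DNA adds a low background, measurable from intergenic and opposite-strand reads, that matters only for the weakest genes.

The score should therefore be approximately proportional to the true relative synthesis rate, with a log-log slope near one over most of the range. A score of ten means roughly ten times the median gene's synthesis, regardless of mRNA stability. Slowly spliced genes will read high, and barely expressed genes will be the least reliable.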